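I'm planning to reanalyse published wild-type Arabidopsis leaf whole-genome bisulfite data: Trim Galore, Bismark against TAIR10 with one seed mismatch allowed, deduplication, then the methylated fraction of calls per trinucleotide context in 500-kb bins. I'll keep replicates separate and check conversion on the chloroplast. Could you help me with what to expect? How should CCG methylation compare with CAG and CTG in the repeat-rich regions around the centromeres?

Although all three count as CHG, CCG is the odd one out. CAG and CTG pair with each other, giving a symmetrical site that CMT3 maintains efficiently through its feedback loop with H3K9 methylation. CCG pairs with CGG and overlaps a CG site, and methylation of its outer cytosine is less efficient and depends partly on MET1. That outer cytosine is the one Bismark labels CCG, while the heavily methylated inner one counts as CG.

In repeats, it is natural to wonder whether misalignment or patchy coverage could manufacture a context difference. To do so, they would have to treat CCG differently from CAG and CTG within the same bin. These sites are interspersed, often on the same reads, and each well-covered 500-kb bin contains thousands of each. Bismark also discards ambiguous alignments. Lost or misplaced reads, including the few extra from allowing a seed mismatch, will mostly shift all three together, and are very unlikely to create a large, consistent gap. Conversion failure, typically around 1% or less, is also too small.

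Expect all three contexts to rise towards the centromeres on all five chromosomes, with CAG and CTG close together and CCG clearly below them in each replicate. As a rough guide, CAG and CTG may reach 30 to 50% in pericentromeric bins, with CCG at about half to three quarters of their level.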